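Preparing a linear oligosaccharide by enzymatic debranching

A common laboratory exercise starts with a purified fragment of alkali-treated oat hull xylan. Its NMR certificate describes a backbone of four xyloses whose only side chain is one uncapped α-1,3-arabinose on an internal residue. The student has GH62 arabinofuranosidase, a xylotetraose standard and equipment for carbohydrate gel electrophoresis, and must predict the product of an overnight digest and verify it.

Begin by inspecting the xyloses that flank the arabinose. When either carries arabinose or glucuronic acid, even prolonged GH62 treatment can fail and GH51 may be needed. Reports of that effect vary, so check it with known standards when working on crowded substrates. This fragment has only one side chain, so its neighbours are bare and GH62 alone is appropriate. Digest as usual and expect free arabinose and xylotetraose. Confirm that the band shifts relative to undigested material and runs with the linear standard.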